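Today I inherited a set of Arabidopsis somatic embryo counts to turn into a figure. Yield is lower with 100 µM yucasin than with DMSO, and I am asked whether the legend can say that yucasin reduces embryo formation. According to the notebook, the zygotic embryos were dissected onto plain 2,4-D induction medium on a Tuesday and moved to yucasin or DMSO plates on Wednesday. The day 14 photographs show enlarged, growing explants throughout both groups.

An embryo count falls both when explants die and when living explants fail to make embryos. That matters when freshly dissected embryos go straight onto yucasin, which, in one laboratory's experience, can kill them all. Here they were dissected on Tuesday and first met the inhibitor on Wednesday, so they had their day without it. The photographs also show that they kept growing. Death does not explain the lower yield, and both groups were moved, so handling was equal.

I can analyse these counts in the ordinary way. I will calculate embryos per explant for each plate, plot the replicate values for both treatments, and give the difference with its uncertainty. The legend will state the dose, the solvent and the start of treatment on day 1.

Provided the difference holds across replicates, I will write that yucasin reduced somatic embryo formation, consistent with a role for auxin biosynthesis. Final counts do not identify the affected stage, so I will leave that out. I can make the figure this afternoon.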